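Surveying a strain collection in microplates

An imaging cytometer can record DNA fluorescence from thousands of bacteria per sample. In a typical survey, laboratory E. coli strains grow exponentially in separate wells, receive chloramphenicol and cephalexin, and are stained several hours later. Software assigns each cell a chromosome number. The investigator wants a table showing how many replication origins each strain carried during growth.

Each chromosome counted derives from an origin present at dosing or created afterwards. Chloramphenicol arrests translation rapidly but allows more late initiation than rifampicin, so even crisp chromosome classes provide only upper bounds, potentially inflated by about a quarter.

Dose wells with rifampicin (300 µg/ml) and cephalexin (36 µg/ml) instead. After about four hours, average the chromosome numbers in wells with stable, resolved classes. The discrepancy is not seen consistently across laboratories, so test it by dividing cultures between the two drugs, keeping cephalexin in both.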